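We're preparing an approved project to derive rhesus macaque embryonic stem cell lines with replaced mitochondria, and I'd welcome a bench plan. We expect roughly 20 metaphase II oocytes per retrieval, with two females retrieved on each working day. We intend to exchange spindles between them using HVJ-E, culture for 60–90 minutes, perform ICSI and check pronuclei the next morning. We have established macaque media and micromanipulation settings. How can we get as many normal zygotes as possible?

Your oocytes would spend 60–90 minutes fused but without sperm. In mice, that sequence can allow meiosis to resume early and can yield fewer normal zygotes than injecting before transfer. Even the mouse results differ among laboratories, so take this as a reason to compare orders in macaques, with injection first as the alternative to try.

1. Over several retrievals, distribute each female's oocytes among your planned order, injection first and ICSI alone. Match the time since hCG and the sperm sample, so that neither is confused with the order.
2. For injection first, perform ICSI on the intact recipient, away from its spindle, and move it immediately into cytochalasin B. Use your established macaque conditions in both transfer groups. For reference, the mouse treatment is 2.5 µM for 5–10 minutes.
3. Open the zona by laser and remove the recipient's spindle. Take the donor spindle from an uninjected oocyte in the same way, with as little cytoplasm as you can while keeping the membrane whole, to limit mitochondrial carryover.
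4. Expose half the karyoplast to HVJ-E right away, slide it beneath the recipient's zona and hold it against the membrane. The mouse timings are 40–60 seconds of exposure and 3–5 minutes of contact. Work with a few oocytes at a time so that none waits after injection.
5. After fusion, wash out the cytochalasin thoroughly and return the oocytes to your macaque culture medium.
6. Record survival for each group. Then divide the number with two pronuclei and a second polar body by the number surviving both procedures, or surviving injection for the controls. This keeps lysis from being counted as failed fertilization.
7. Compare the groups within each retrieval. If neither transfer group approaches ICSI alone, revisit oocyte age, handling and washout. If both equal it, carry on as you intended. If injection first gives a consistently higher rate, use it to make the embryos for your stem cell lines.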